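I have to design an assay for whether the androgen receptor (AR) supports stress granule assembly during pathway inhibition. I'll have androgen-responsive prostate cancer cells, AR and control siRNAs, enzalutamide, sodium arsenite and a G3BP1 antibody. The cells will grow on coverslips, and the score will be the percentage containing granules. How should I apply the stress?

I'm looking for a helper's contribution with a score that stops rising once a cell has built the structure. If building it takes only part of the available capacity, much can be removed with no visible change. Platelets keep their shape after losing half their pulling force, probably because so little motor activity is needed to spread.

Granules could flatter my knockdown cells as shape flatters those platelets. With the customary 500 µM arsenite, general stress would probably override AR's support, and I'd record a false negative.

The way round it is particular to these cells: enzalutamide sensitizes them to about 20 µM arsenite, which yields no granules by itself. Knockdown slows that response, but the effect is gone beyond roughly 100 µM.

So I'll pretreat with 10 µM enzalutamide or vehicle for 24 hours, then expose control-siRNA cells to 0, 10, 20, 50 and 100 µM arsenite for an hour. I'll keep the lowest dose with clear granules in the drug wells and background in vehicle. Under that combination I'll fix both siRNA groups at 30, 60 and 75 minutes. I expect a deficit at 30 and 60 that closes near 75, which I would report as delayed assembly.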